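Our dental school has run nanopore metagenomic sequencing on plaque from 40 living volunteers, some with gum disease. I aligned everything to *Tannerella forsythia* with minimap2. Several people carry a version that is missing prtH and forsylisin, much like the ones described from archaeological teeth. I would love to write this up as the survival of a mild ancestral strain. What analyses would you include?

Your volunteers may be carrying a different species. *Candidatus* Tannerella abscondita is common in ancient calculus, survives today, and has neither gene. Even long reads from it will align to *T. forsythia* when that is the only choice, making a species difference resemble strain evolution.

Start with a separate assembly for each person, using metaFlye, then polish and bin. Aim for genomes that are 90% complete with under 5% contamination, accepting 50% and 10% as the limits. Compare them with cultured and metagenome-derived genomes from the whole genus, including ancient ones. Draw species boundaries at 95% average nucleotide identity, and check that marker gene trees support them.

Next, realign against representatives of all the species together, since one mouth could hold both. Call SNPs and compare gene content within each species. Verify missing genes in the reads, because forsylisin is repetitive and can drop out of assemblies.

If your unusual genomes cluster with the sister species, report them under its name. Leave out "mild", since lacking known virulence genes does not demonstrate harmlessness.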